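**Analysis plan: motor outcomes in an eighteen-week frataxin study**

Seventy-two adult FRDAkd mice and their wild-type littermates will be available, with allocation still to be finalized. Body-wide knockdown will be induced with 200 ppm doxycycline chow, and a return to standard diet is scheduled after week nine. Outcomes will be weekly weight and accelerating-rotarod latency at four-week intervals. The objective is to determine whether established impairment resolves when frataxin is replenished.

**Primary comparison.** Among knockdown mice remaining on doxycycline, we will compare shRNA-resistant frataxin with empty vector and vehicle, given at week 10. Allocation and analysis will account for pretreatment weight and latency. Intravenous AAV8 will start at 0.5–1 × 10^14 vg/kg, which causes no clear harm but is not established to normalize brain levels. We exclude 3 × 10^14 vg/kg because it overloads the heart and kills these mice.

**Secondary comparison.** Both genotypes will include withdrawal groups. Withdrawn knockdown mice can regain weight and motor function despite severe brain, heart and muscle deficiency. Because their drug exposure also ends, their improvement will be reported as an effect of withdrawal.

**Protein.** Since results are mixed across laboratories, we will blot cerebellum, cortex, heart, muscle and liver at first improvement and at termination, against continued-knockdown, wild-type and uninduced controls.

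**Decision rule.** A null transgene result will be reported as inconclusive, since poor delivery or toxicity could conceal benefit. We will declare frataxin restoration sufficient only if transgene recipients express it and outperform both injected control groups.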